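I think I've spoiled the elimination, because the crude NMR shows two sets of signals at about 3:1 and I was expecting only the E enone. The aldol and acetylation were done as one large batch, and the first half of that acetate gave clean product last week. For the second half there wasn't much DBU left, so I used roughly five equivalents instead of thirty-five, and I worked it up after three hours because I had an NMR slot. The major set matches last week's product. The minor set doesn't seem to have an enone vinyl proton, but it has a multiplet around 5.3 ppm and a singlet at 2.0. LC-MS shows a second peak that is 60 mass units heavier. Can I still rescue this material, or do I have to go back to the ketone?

Yes, you can rescue it. The minor component is almost certainly unreacted acetate: 5.3 ppm fits the proton beside the acetoxy group, 2.0 ppm is its methyl, and 60 mass units is acetic acid. The elimination simply stopped at about 75% conversion.

1. Get more DBU, and keep the crude in the freezer meanwhile.
2. Resubject the whole dried mixture to last week's conditions, including thirty-five equivalents, which you know the enone tolerates.
3. Follow it by LC-MS or a worked-up NMR aliquot until the acetate disappears, since the two may overlap on TLC.
4. Work up as before and check the E/Z ratio.

If it stalls, warm it to about 40 °C, or separate the remaining acetate by column and resubject that alone.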